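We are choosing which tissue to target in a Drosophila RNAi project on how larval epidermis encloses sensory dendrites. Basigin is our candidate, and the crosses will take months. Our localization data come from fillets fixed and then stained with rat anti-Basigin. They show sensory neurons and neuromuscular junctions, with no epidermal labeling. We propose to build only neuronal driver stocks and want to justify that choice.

A tissue lights up only if it contains Basigin and the preparation lets antibody detect it. Darkness therefore implies absence only where detection works. Using junctions as proof assumes that detection is equal across tissues. For Basigin it is unequal, because fixing first can eliminate epidermal labeling while sparing neurons and junctions. Your images thus cannot exclude epidermal drivers.

Since prior fixation prevents detection, binding must come first. Membranes must stay intact, so incubate live fillets in detergent-free saline with primary, initially 1:100, for 15 minutes at room temperature. Remove unbound antibody with three 3-minute PBS rinses, then fix in 4% paraformaldehyde for 18 minutes. Separately, this antibody reportedly requires Tween-20 rather than Triton X-100, so try 0.3% through blocking, counterstains and secondaries.

The supporting evidence is qualitative, so compare fixed-first, no-primary and GFP-trap fillets. Expect labeling at epidermal borders and along some dendrites, overlapping Coracle.

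Finally, an enclosed dendrite lies against epidermal membrane, so signal there could belong to either cell. It follows that you should build both epidermal and neuronal knockdowns.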